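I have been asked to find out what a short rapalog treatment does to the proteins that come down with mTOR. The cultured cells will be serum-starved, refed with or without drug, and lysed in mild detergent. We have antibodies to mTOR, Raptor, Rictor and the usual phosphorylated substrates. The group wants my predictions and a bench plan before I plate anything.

A rapalog can reduce the Rictor as well as the Raptor recovered with mTOR in about two hours, even while AKT S473 phosphorylation holds steady. My pulldown will measure what survives extraction, whereas phosphorylation reflects kinases, phosphatases and feedback. The familiar early sparing of mTORC2 signaling is therefore a poor guide, and I predict that both partners will fall below vehicle.

First, I need starved, refed vehicle and refed drug groups. Refeeding alone can lift Rictor recovery by around 30%, so the starved group will help me tell a blocked rise from a loss of existing complexes.

Second, I will starve for twelve hours, adding drug for the last hour and keeping it through one hour of refeeding. Harvesting at the five-minute AKT peak could miss slower changes in the complexes.

Third, I will measure both partners, phospho-S6 and phospho-AKT from the same lysates. Above all, Rictor cannot serve as my constant. For each partner, relative recovery is (partner / precipitated mTOR) with drug, divided by that ratio with vehicle.

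Fourth, I will run at least four matched biological replicates, since a single Western could hide a change of a quarter or so.

Fifth, I will confirm with a reciprocal IP, using denaturing blots so that a masked detection epitope does not pass for dissociation. I will also include sapanisertib at the lowest dose that suppresses substrate phosphorylation, to test whether kinase inhibition alone explains the loss. There I expect the opposite split, with phospho-AKT down and the associations largely intact.

If Rictor falls and phospho-AKT holds, I will call it reduced recoverable association. That alone would not show a failed IP, lost mTORC2 signaling or separation before lysis. The mechanism is unresolved, and the detailed evidence is limited to mouse fibroblasts in digitonin, so my replicates must test the prediction in our system.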